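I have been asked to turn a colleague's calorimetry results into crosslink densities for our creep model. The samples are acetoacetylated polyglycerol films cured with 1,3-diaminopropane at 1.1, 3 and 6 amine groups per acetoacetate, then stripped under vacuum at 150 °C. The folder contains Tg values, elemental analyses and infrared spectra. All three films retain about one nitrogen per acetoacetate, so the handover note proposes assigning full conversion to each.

Numbers like these arise in two stages. Excess feed first leaves many diamines bound at one end. Stripping is then supposed to turn those into bridges by transamination. With this diamine, though, the free end can attack its own enamine and close a six-membered aminal, which apparently survives the heating. That uses an acetoacetate and retains nitrogen without joining chains. Assigning full conversion could therefore make my model underpredict creep.

I will plot Tg against feed first. A longer diamine should give a plateau, but here I expect a maximum near stoichiometry and lower values at 3 and 6. Next I will look in the stripped films' spectra for ester returning at 1739 cm⁻¹ alongside a band near 1238 cm⁻¹. Unreacted acetoacetate would also show its ketone at 1714 cm⁻¹.

Most importantly, the model needs measured connectivity. I will request each film's rubbery tensile modulus and estimate strand density as E′/(3RT), with T in kelvin. The ring explanation is only probable, and the modulus will serve whether or not it holds.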